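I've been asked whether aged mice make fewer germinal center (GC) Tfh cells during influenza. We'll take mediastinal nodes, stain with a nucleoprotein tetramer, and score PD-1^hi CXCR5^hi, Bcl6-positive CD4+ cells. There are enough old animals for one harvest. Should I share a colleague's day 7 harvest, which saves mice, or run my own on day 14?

Either way, one marker rule decides what I count, and I'd be assuming that it means the same thing at different stages. Cells often acquire a mature type's markers without completing the change, and then get counted as finished. I remember this from reprogramming rat fat stromal cells into myelin-forming cells: one factor alone turns on the identity marker O4, so incomplete recipes look successful.

My equivalent of that partial push is dendritic cell priming, which induces intermediate Bcl6. The highest level takes further differentiation with B cells. On day 7, before GCs form, the high gate can be full of Bcl6-positive cells no brighter than the PD-1+ CXCR5+ intermediate population. If old mice prime normally but stall afterwards, I'd overcount their GC-Tfh cells and miss the defect.

So I'll choose day 14, near the usual GC peak. Since reports from other labs are mixed, I'll first check in young mice that high-gate Bcl6 rises between the two days. Age might also shift the schedule, so in the real harvest I'll count GC B cells and reserve tissue to image GL7+ IgD-negative areas. I'll record Bcl6 as mean fluorescence intensity, and write "GC-Tfh" only where GCs exist and the high gate clearly outshines the intermediate one.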